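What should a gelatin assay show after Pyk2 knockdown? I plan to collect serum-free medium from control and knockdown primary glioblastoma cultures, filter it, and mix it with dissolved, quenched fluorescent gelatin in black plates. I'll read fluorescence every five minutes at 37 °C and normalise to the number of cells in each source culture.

Most people would worry about protease inhibitors in serum, but your medium contains none of that supplement.

The pairing of fluorescent gelatin with altered cells also resembles an assay in which material can be moved and then mistaken for material destroyed. That requires an attached layer and a force to dislodge it. On coverslips, Pyk2-depleted glioblastoma cells can tear the coating, probably by pulling harder, and leave gaps that pass for digestion. Your gelatin is in solution and the cells stay behind, so neither requirement is met.

Expect fluorescence to rise if active gelatin-cleaving enzymes are present. Subtract a fresh-medium blank, fit the initial linear slope, and normalise as planned. A shallower slope after knockdown would mean less soluble activity per cell, though only the experiment can tell you whether that happens.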